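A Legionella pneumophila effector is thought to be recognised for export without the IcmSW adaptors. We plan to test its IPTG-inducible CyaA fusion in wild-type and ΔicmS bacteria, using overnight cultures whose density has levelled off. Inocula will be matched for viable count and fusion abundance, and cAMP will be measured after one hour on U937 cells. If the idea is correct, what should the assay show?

The familiar objection is that the mutant multiplies poorly inside host cells, but a one-hour assay ends before replication matters.

A less obvious assumption is that the deletion leaves the rest of the pathway working. Components that share a structure often fail together, making the targeted activity seem more essential than it is. In yeast, an Orc4 mutation intended only to prevent ATP hydrolysis also impairs DNA binding in stringent assays, and so exaggerates the need for hydrolysis.

Here the target is adaptor activity, and the accompanying loss is the coupling protein DotL, which ΔicmS cells degrade upon entering stationary phase. Cultures that have levelled off are past that point. Expect reduced cAMP from the mutant even if the idea is correct, so that a sound hypothesis might be discarded.

Because the wild type keeps its DotL, matching growth phase does not make the comparison fair. Use growing cultures, in which Dot/Icm is already competent. Follow DotL by hourly immunoblot, induce for about 2.5 hours from early exponential phase, and harvest in late exponential phase while the mutant still has wild-type amounts. An independent effector should then give a background-corrected ratio near one, like a RalF control, while the dependent control SdeA falls far below it.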